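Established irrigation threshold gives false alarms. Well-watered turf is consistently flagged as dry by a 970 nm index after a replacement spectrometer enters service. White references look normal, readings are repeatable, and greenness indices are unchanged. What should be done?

The old threshold probably does not transfer to the new spectrometer, so cross-calibrate it and irrigate by soil moisture or evapotranspiration meanwhile. Even units of the same model can give offset values if their mirrors or gratings differ. White referencing does not remove differences in wavelength calibration, resolution or stray light, which can bias the shallow 970 nm feature, where silicon detectors are weak, while leaving greenness and repeatability intact.

1. Compare the setups, including mirrors and grating. Confirm the same index formula, band widths, smoothing, reference panel, field of view and height, and resample the finer spectra to match the coarser.

2. Overlay old and new turf spectra from 850 to 1050 nm. A displaced trough suggests wavelength error, which a line lamp or wavelength standard can confirm. A shallower trough suggests stray light, poor dark correction or coarser resolution, so warm up fully and retake the dark. A step near 1000 nm on a multidetector unit needs splice correction.

3. Scan 20 to 30 patches, from well watered to dry, with both instruments simultaneously. Plot each difference (old minus new) against the pair's mean. If there is no trend, add the mean difference to new readings and keep the threshold. Otherwise, convert them by Deming regression, which allows for error in both instruments. Verify on other patches another day that corrected differences center on zero.

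If the old unit is gone, set a fresh threshold by drying down a small area alongside a watered strip, tracking soil moisture and first wilt. Keep that strip as a reference, since readings relative to it are less sensitive to instrument changes. A failed wavelength check calls for recalibration by the supplier.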